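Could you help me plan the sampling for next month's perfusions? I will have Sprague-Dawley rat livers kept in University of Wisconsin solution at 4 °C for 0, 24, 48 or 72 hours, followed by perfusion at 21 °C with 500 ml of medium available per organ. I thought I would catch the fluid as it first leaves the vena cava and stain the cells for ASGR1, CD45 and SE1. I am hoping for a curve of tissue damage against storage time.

Take your main sample from the mixed reservoir after recirculation has finished. The most damaged livers are slow to release intact hepatocytes, so the earliest fluid could give you a curve that rises and then drops, as though longer storage were protective.

1. Send the first 100 ml to a separate bottle and recirculate the remaining 400 ml for three hours, keeping timing and pressure limits identical.
2. Harvest that perfusate before any rinse. A closing flush tends to separate the groups less well.
3. Centrifuge at 200 g and stain within an hour. Among whole nucleated cells, treat ASGR1-positive, CD45-negative, SE1-negative events as presumed hepatocytes.
4. Plot 100 × hepatocytes / nucleated cells against storage time. Show raw counts as well, since total release may roughly halve with severe injury.
5. Verify that high scores coincide with high aspartate aminotransferase, scant bile and weak oxygen uptake.

That last check matters because the evidence is still slight. Expect considerable scatter, so neighboring time points may overlap, and avoid passing or failing individual livers.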